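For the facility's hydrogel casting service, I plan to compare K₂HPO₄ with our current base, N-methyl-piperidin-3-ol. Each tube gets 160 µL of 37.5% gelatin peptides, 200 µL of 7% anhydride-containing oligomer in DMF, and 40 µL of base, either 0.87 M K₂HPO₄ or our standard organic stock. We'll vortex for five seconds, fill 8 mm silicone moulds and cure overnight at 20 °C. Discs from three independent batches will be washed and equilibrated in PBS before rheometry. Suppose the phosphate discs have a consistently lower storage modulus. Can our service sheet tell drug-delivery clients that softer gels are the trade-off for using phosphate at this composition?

Let's first work out what is in the tube. We have 400 µL containing 15% gelatin peptides, 3.5% oligomer and nominally 87 mM phosphate, in roughly half DMF. The base must keep peptide amines unprotonated as their reaction with the anhydrides generates acid.

Phosphate is a weaker base than our amine and may also promote anhydride hydrolysis. Either could reduce crosslinking, but both would be real costs of the substitution and would support the proposed wording. Residual salt, amine or DMF could alter swelling, although washing and equilibration in PBS should remove those differences. Three independent batches cover ordinary casting variation.

The DMF needs more thought, because besides carrying the oligomer, it is a strong antisolvent for K₂HPO₄. When we add a 0.87 M stock to this mixture, we may precipitate the salt or form salt-rich droplets, possibly salting out some peptide too. Our organic base should stay dissolved. We do not know the solubility limit in this exact mixture, but separation is plausible, and five seconds of vortexing may leave it uneven as the network sets.

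We could then have poorly cured regions, or settled salt that washes out to leave pores and a weak face. The rheometer would report a lower modulus, potentially in every batch, and the PBS wash would have removed the salt that explained it. For drug-delivery clients, the distinction matters because a patchy or porous disc may release its load very differently from a uniformly softer gel.

We should therefore hold the wording, since there is a real risk of describing a casting defect as a simple trade-off in stiffness. We first mix the formulation without oligomer and look for cloudiness, droplets or sediment against the organic-base equivalent, then examine cut sections of unwashed discs. If both are uniform, we can say that phosphate gives softer gels at this composition. If they show separation, the recipe needs reformulating before we offer it.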